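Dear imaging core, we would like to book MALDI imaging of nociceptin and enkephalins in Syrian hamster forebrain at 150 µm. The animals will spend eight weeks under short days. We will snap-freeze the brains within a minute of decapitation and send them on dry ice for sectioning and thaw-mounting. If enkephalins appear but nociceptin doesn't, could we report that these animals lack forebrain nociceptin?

Dear colleagues, your samples would reach us with their enzymes paused but intact. Wherever enzymes and their targets stay together, the most vulnerable molecules can disappear while others remain. Frozen scrapings of mouse intestine, for instance, give usable RNA yet can have badly degraded LAT4, a transporter protein, probably because scraping exposes it to digestive proteases.

Brain peptidases could likewise remove nociceptin before freezing, and probably during mounting, while leaving enough enkephalin to reassure you. A blank image would therefore not establish absence.

In rat brain, snap-freezing at one minute can leave nociceptin undetectable, whereas heating before freezing reveals it. We suspect the same in hamsters. Please put each whole, unfrozen brain into a conductive stabilizer at 95 °C within one minute, run the entire structure-preserving program, and then freeze it. Expect mild flattening, which should be acceptable at your resolution. Send a few heated and snap-frozen brains first, so that we can check whether heating raises intact peptides and lowers their fragments. If nociceptin is still missing after that, report it as not detected.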